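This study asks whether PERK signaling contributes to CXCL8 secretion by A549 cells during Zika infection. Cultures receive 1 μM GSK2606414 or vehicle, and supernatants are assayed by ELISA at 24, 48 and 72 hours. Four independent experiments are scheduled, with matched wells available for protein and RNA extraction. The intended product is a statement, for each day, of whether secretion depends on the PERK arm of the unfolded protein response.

Attribution will rest on reading both PERK and IRE1α on every ELISA day. We expect the drug to lower IRE1α phosphorylation partially at 48 and 72 hours but not at 24, so an early or PERK-only check would overstate selectivity. This expectation has limited support and will be checked in our own lysates.

1. Each harvest will include mock and infected cells, with and without drug. Thapsigargin controls will also be run with and without drug.

2. All samples will be blotted for PERK, phospho-IRE1α, total IRE1α, phosphorylated and total eIF2α, and a loading control. ATF6 cleavage will be examined before that arm is described as spared.

3. PERK inhibition will be defined by loss of its slower-migrating band. Persistent phospho-eIF2α will not count as failure, since other kinases can supply it.

4. We will calculate R as phosphorylated signal divided by total protein, and daily percent inhibition as 100 × (1 − R with drug / R with vehicle). Log ratios will be compared by a test paired within experiment. Totals will be plotted separately, because loss of IRE1α protein raises R.

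5. ATF4, CHOP and spliced XBP1 will be interpreted only where infected vehicle controls show them. They fade while the sensors are still phosphorylated, making their late absence uninformative.

6. Any change in phospho-IRE1α will trigger a titration at an affected time, reading both sensors. We do not expect a selective dose. If none emerges, we will report both sensors as affected and repeat the ELISA after PERK depletion.

7. Each day will receive its own conclusion, with the strongest attribution reserved for days when PERK is blocked and IRE1α is unchanged. Unaltered secretion will prompt a combination with the ATF6 inhibitor Ceapin-A7, since cooperating arms can mask a contribution.

Lower phospho-IRE1α will not be presented as proof of off-target binding or of reduced nuclease activity.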